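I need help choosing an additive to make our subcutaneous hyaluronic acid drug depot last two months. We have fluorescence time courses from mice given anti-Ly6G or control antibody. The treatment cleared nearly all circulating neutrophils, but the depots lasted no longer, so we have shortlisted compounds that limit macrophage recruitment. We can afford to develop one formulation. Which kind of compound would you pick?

Your shortlist may target the wrong cells, because the few neutrophils still reaching each depot could supply enough oxidant to destroy it. Before choosing, compare depot lifetimes in gp91phox-deficient mice, which lack the phagocyte oxidative burst, and sex- and background-matched controls. Then sample depots after irradiation and stem cell transplantation to see whether breakdown waits for neutrophils to return. If depots persist without the burst and breakdown tracks that return, prioritize protection against oxidation, such as an oxidant scavenger. These tests cannot exclude macrophages, but that choice addresses oxidants from either lineage.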